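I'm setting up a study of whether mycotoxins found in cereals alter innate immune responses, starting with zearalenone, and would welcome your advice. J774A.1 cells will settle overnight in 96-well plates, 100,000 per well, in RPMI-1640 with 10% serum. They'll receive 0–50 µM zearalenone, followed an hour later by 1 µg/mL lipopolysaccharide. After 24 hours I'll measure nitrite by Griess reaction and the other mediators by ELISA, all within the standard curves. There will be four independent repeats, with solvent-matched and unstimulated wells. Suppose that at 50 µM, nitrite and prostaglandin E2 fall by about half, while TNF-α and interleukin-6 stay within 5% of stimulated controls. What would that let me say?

My first thought is that 50 µM zearalenone is high enough to stress macrophages, and fewer working cells would make less of everything. To halve nitrite and prostaglandin E2 that way, though, I'd need to lose a large share of the culture's activity. TNF-α is released early and could escape late toxicity, but interleukin-6 accumulates over many hours and should also drop. With both within 5% of controls and on their standard curves, general toxicity is an unlikely main explanation. Some late injury remains possible, so I'd measure viability at 24 hours.

Next I wonder whether the compound interferes with detection. Zearalenone has a resorcinol ring, which could in principle consume nitrite in acid or compete for the diazonium intermediate in the Griess reaction. However, the Griess reagents are at roughly millimolar levels, far above the toxin, and phenols couple poorly in acid. That is unlikely to remove half the signal, and it wouldn't explain a matching fall in a separate prostaglandin immunoassay. A nitrite standard spiked with zearalenone would easily confirm this.

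I also think about the medium. Serum binds zearalenone, and both serum and phenol red can supply weak oestrogenic activity. These could shift the apparent potency or obscure receptor-mediated effects at low doses, but they are present in the solvent-matched wells too and wouldn't create this pattern.

I'd conclude that, at a nominal 50 µM, zearalenone selectively reduces lipopolysaccharide-induced nitric oxide and prostaglandin E2 output in J774A.1 cells by about half, while sparing TNF-α and interleukin-6. That points towards the iNOS and COX-2 pathways and argues against a general block of lipopolysaccharide signalling. It doesn't distinguish reduced enzyme expression from reduced activity, so I'd measure those two proteins next. I wouldn't extend the claim to dietary exposure, where circulating concentrations are orders of magnitude lower.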